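A hurried reader of a gel would name a fungal culture Verticillium dahliae on seeing its diagnostic PCR band. Yet Gibellulopsis nigrescens, which looks similar and shares its hosts, can yield that band too. The reason is unknown, and sequencing is needed to confirm the name.

Immunologists risk a comparable slip when they count interferon-gamma producers as antigen-specific after a day's stimulation of blood cells. By then, bystanders are producing it as well. The common error is to treat a trait of the target as belonging to it alone.

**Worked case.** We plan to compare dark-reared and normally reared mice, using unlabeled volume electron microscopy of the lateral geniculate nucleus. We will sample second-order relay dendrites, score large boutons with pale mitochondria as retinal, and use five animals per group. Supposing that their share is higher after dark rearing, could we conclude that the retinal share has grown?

The category rests on one criterion, so it can grow whenever any population meeting that criterion grows. Pallor corresponds to the band and the cytokine. Interneuron dendritic terminals, or F2 boutons, correspond to the other fungus and the bystanders. A gain in these inhibitory terminals could thus be read as a gain from the eye. The overlap is not found consistently across laboratories, and should be measured in both groups.

So far, we could claim only a larger share of large, pale boutons. These are not necessarily retinal, because F2 boutons have similar volumes and can have pale mitochondria. Check every pale or ambiguous bouton, whatever its size, and exclude those with incoming synapses or an interneuron parent. With N total boutons, R passing candidates and U unresolved ones, calculate R/N to (R+U)/N for each animal, and see whether the difference survives.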